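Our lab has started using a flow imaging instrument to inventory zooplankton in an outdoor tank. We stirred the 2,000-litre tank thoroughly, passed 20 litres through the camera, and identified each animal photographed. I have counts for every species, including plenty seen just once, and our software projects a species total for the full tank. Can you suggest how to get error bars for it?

Volume plays the role of area here, and you imaged only 1%. If the software offers Fisher's variance, leave it aside. It stalls near 0.69α regardless of the fraction imaged, so your bars would need stretching roughly three- to fivefold.

For s species among n animals, check the logseries fit and find α from s = α ln(1 + n/α). With ω = 20α/n, the tank total is α ln(1 + 2,000/ω). Subtract s to obtain U, then take x = 20/(20 + ω) and X = 2,000/(2,000 + ω).

Draw 95% bars at ±1.96√V, where V ≈ U + (U/α − X + x)² × α/(s/α − x). They hold only if the logseries describes the entire tank.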